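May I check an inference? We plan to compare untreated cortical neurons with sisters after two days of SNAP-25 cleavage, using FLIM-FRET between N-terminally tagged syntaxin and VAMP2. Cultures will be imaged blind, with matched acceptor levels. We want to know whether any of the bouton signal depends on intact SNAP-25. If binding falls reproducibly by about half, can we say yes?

A drop could ordinarily reflect lower acceptor expression, but you are matching that.

Your readout needs less than a working complex, and undemanding markers can linger after function has gone. Drug-arrested Leishmania, for example, can exclude a death stain and still fail to regrow. The equivalent does happen here. Cleavage nearly removes post-fusion cis complexes and shaft FRET, yet leaves boutons about 16% bound, probably as binary complexes promoted by the active zone. That would mislead someone estimating how much release survives.

You are asking only whether some signal depends on SNAP-25. A persistent pool can limit a fall, but it cannot create one, so it can't reverse your answer. Make the comparison as planned, with independent cultures as replicates. If binding halves, conclude that part of the bouton signal requires intact SNAP-25.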